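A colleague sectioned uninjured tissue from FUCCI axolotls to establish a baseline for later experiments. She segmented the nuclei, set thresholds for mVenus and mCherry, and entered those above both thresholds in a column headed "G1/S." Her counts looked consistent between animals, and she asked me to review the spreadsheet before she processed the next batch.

Axolotl FUCCI cells show both colors twice per cycle, once at G1/S and again from late G2 through mitosis, when the Cdt1 probe has returned. Her column therefore includes any G2/M cells, and I advised renaming it "G1/S or G2/M."

The next batch should receive EdU right up to fixation. Exposure must outlast G2 plus M without letting labeled daughters reach their next G1/S. A brief pulse would leave both groups blank, since neither is detectably replicating.

After setting aside mitoses by their condensed chromatin, she should count unlabeled double-positives as G1/S and labeled ones as G2/M. Her baseline is the double-positive fraction multiplied by its unlabeled share. Mitoses and most mCherry-only nuclei should carry EdU. Unlabeled mitoses call for a longer exposure, whereas many labeled mVenus-only nuclei call for a shorter one.

I added that the split in uninjured tissue is poorly known and that reports from other groups are mixed. She should film some of her own cells through a whole cycle to verify the color order.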